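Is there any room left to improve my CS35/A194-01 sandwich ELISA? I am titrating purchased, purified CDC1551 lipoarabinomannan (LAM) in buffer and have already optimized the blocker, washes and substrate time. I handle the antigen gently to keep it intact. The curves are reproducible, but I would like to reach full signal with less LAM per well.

Intact LAM is probably your limitation, because succinate and other esters appear to cover many terminal arabinan epitopes. Remove them with 0.25 N NaOH, trying two hours at 37 °C, then neutralize and desalt. The plateau should arrive at roughly an eighth to a tenth of the present concentration.

You will lose the anchor's fatty acids too. That hurts direct coating onto plastic, yet antibody capture comes out ahead. Support is limited to this pair in buffer, so compare EC50 values against a mock-treated aliquot, matched by recovered carbohydrate.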